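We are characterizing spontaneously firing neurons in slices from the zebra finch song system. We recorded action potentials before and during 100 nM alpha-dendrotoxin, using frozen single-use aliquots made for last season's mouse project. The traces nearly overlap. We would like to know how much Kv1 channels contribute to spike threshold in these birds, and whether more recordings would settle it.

Test that batch on a known responder, or repeat with freshly dissolved toxin, before adding more birds. The reason follows from how the measurement arises.

As a rough model, the observed threshold shift is D = fS + B + e. Here S is the shift from complete block, f is the fraction blocked, B is the rise caused by depolarization inactivating sodium channels, and e is noise. Averaging shrinks only e.

First, f must be large. Frozen dendrotoxin may lose potency within weeks, and as f approaches zero, D stops depending on S. Run the batch through your perfusion system and look for lowered threshold in large rodent deep cerebellar nuclear neurons. Success supports the finch recordings, while failure cannot date the loss. A four-week age limit is only a precaution from one laboratory's experience, so trust this check over the calendar.

Second, B must be small, because S may be a fall of just 1.5 to 4 mV. Block fast synaptic transmission and inject steady current to restore the control interspike voltage.

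Finally, reduce e by averaging at least 50 peak-aligned spikes, and read threshold at 10 V/s. Only then does D estimate S.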